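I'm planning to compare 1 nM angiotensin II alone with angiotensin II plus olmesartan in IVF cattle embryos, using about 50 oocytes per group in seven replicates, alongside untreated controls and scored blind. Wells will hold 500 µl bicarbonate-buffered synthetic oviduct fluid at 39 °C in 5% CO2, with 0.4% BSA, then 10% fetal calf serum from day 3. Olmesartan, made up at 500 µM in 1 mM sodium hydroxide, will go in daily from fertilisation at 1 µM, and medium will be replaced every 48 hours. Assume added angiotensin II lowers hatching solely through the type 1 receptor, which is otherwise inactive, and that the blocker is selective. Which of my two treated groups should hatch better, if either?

Hatching reflects blastocyst growth, expansion and escape from the zona, so I need to ask whether anything besides receptor blockade could shift it. The sodium hydroxide is one candidate, because embryos are sensitive to pH. Reaching 1 µM olmesartan takes 1 µl of stock per 500 µl, adding at most 2 µM hydroxide, or about 4 µM between medium changes. Against roughly 25 mM bicarbonate equilibrated with CO2, that is negligible. I would need hundreds of times more to move the pH appreciably. If olmesartan did nothing, its vehicle would leave the two treated groups hatching alike.

Could protein hide a real effect? Olmesartan binds albumin strongly, but these media contain only about a tenth of the albumin in plasma. Even if just 1% remained free, I would have about 10 nM of a blocker with low-nanomolar affinity competing against 1 nM agonist, and the free fraction is probably considerably higher. Daily dosing also maintains cover.

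Serum peptidases could degrade angiotensin II after day 3. That could limit the size of its effect, but it would not reverse the ranking, and I am taking it as given that the added peptide lowers hatching.

I therefore expect the angiotensin II plus olmesartan group to hatch better than the group given angiotensin II alone, at about the untreated rate. Because the receptor is otherwise inactive and the blocker is selective, I would not expect it to exceed the untreated controls.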